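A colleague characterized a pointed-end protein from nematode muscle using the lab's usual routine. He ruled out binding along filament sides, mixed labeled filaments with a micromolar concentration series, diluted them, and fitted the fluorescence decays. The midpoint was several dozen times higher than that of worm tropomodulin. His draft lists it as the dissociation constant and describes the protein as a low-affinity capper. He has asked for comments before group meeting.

These decays arise as subunits leave filaments and their pyrene labels dim. The midpoint therefore tells us how much protein is needed to slow departure. Excluding side binding does not turn it into an affinity. A capper can block incoming subunits at a hundredth of that concentration or less, so this protein could still equal or outperform tropomodulin against growth. It might obstruct addition without holding terminal subunits, or prefer growing ends, although neither explanation is established.

I recommend the following work, above all the first two steps.

1. Measure elongation. Incubate the protein with 0.8 µM F-actin and 8 nM capping protein, introduce 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer, and take initial slopes.
2. Design a fresh series from low nanomolar to micromolar, extending it until the midpoint is enclosed. Reusing the old doses could give nothing but saturation.
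3. Collect matching disassembly data. Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the test protein, dilute below the pointed-end critical concentration of roughly 0.6 µM, and fit single exponentials.
4. Put tropomodulin through both assays. Normalize rates to each assay's buffer control and fit r = 1 − A·c/(K + c), where c is concentration, A is the greatest fractional inhibition and K is the midpoint.
5. Exclude other effects. Tens of nanomolar protein cannot sequester much of 2 µM actin, but test monomer binding by sedimentation velocity and verify unchanged barbed-end growth by single-filament microscopy. Look for nucleation at high doses, which could hide inhibition.
6. Relabel the current value as a half-maximal inhibitory concentration, and give the elongation midpoint as an apparent dissociation constant. True affinity requires a direct binding assay.

The precedent is narrow, covering one protein family in vitro, and his protein may prove weak in both assays. For now, the draft can claim only weak protection against subunit loss.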